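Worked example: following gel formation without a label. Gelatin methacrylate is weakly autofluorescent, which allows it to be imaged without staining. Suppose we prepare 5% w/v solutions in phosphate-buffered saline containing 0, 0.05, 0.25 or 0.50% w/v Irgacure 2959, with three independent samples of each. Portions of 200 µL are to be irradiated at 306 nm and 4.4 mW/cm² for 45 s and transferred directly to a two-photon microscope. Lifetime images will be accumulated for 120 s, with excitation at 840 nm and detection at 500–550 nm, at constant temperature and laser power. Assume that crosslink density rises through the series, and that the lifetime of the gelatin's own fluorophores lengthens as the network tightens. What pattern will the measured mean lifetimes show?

Fluorescence lifetime is the average time a fluorophore stays excited. A tighter network restricts the motions that dissipate energy without light, so the decay slows. Lifetime is largely independent of fluorophore concentration, but a second emitter would contribute to the mean in proportion to its share of the signal.

Since the initiator increases along with crosslinking, we should ask whether it could be that second emitter. It would have to absorb the imaging light and emit appreciably in the detection band. Two-photon excitation at 840 nm supplies about the energy of one 420 nm photon. Irgacure 2959 absorbs most strongly near 275 nm, and its tail has essentially vanished by 400 nm. Its main cleavage products also absorb in the ultraviolet. Moreover, aromatic ketones of this kind cross rapidly into the triplet state and fluoresce very poorly, so any weak three-photon excitation would yield little light at 500–550 nm. The detected decay should therefore be dominated by the gelatin's own fluorophores.

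The measured mean lifetime will rise through the series. It will be shortest without initiator, where the gelatin remains essentially uncrosslinked, longer at 0.05%, longer again at 0.25% and longest at 0.50%. The steps need not be proportional to initiator concentration, but their order follows the tightening of the network.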